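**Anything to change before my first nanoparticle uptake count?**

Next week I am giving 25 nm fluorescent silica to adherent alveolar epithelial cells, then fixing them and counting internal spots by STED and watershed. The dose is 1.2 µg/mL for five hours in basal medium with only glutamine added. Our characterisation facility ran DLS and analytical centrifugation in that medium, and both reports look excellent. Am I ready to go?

**Best answer:** Add 10% fetal bovine serum to the medium before diluting the particles into it. Your reports cannot show what happens at the cell surface, where silica without serum can grow into agglomerates micrometres across. These swamp STED detectors and give watershed nothing to split, and reducing laser power hides the individual particles. Serum largely prevents them. Expose one coverslip first and let its images decide whether dispersion is adequate. Proceed if the spots are distinct, or cut the dose if large clumps persist. State that your counts were obtained with serum.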